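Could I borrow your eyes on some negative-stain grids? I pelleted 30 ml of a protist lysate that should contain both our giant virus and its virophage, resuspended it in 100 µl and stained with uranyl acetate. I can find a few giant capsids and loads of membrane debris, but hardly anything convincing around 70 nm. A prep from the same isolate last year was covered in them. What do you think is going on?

My best bet, without seeing the grids, is that there was little virophage in this lysate or that it stayed in the supernatant. Having only a few giant capsids makes me lean towards a poor infection, provided the spin matched last year's.

- The yield may have been low. Virophage needs a productive giant virus infection, and stocks drift with passage. Regrow from an early stock and confirm amplification before harvesting. If yours is mavirus-like, frozen lysate may have lost infectivity, so try unfrozen stock or induce cells carrying the integrated virophage with giant virus, if you have them.
- The spin may have been too gentle. Around 20,000 g brings down giants but recovers 70 nm particles inefficiently. Use about 100,000 g for two hours, and let the pellet soften overnight at 4 °C.
- Debris may be trapping or hiding them. Clarify at about 2,000 g for ten minutes and pass a portion through a 0.22 µm filter before pelleting, keeping the rest for giants.
- The grids may be adsorbing poorly. Glow discharge freshly, adsorb for a few minutes and rinse briefly with water, since salts and phosphate spoil uranyl staining.

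The quickest test is virophage qPCR on the lysate, supernatant and pellet, comparing total copies. You want roughly a billion particles per ml or more for easy viewing. If the pellet has plenty, restain it alongside last year's prep, if any survives, and search at 30,000 to 50,000 times. Should debris still dominate, an iodixanol or caesium chloride gradient is the next step.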